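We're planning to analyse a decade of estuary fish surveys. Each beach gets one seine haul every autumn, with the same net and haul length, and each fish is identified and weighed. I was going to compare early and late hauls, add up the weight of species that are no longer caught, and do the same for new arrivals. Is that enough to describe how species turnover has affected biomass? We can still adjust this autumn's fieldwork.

Those sums would count every species the net happened to miss as a departure or an arrival. Correcting them by subtracting a shuffle of the two years, with catch totals held fixed, would also go wrong, since the shuffle keeps any across-the-board decline.

Build your reference within each haul. For N fish, draw a Poisson number with mean N/2 and pick that many at random, leaving the others as the second half. Redraw if either has no fish. The weights of species unique to each half give loss and gain at zero years apart. Calculate the same quantities between years from these very halves, and follow how they change as the gap lengthens.

Dividing one haul cannot capture the noise of hitting or missing a shoal, so test the approach this autumn. Make two independent hauls at several beaches, combine each pair and halve it many times. When real pairs give consistently greater losses and gains, base your noise estimate on replicate hauls. When they sit within the range of the random divisions, use halves.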